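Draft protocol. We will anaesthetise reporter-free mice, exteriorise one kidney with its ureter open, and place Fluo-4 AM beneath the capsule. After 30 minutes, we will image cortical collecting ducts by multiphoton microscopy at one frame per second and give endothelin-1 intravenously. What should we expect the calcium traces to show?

Comments. The draft assumes that a cell-permeant compound will reach cells lying within an intact structure. Reagents often stall on the way, and their targets then appear less responsive than they are. In transporter experiments, a nominally permeant chemical can barely affect a site inside the cell until detergent opens the membrane.

Fluo-4 AM is your chemical, and the obstacle would be the tissue around the ducts. The related indicator Rhod-2 AM, given this way, loads proximal tubules but almost no duct cells, probably because of poor access. An anion transport inhibitor does not restore loading. I therefore suspect that you will see flat traces and underestimate endothelin's effect, although this needs checking for Fluo-4.

1. Pilot micropuncture into a distal tubule or adjacent interstitium alongside the drafted route. For Rhod-2 AM, about 10 µM is a starting point; adjust it for your dye.
2. Compare duct cytoplasm with uninjected regions, and apply local ATP. If delivery is limiting, micropuncture should give brighter, responsive cells, and you should adopt it.
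3. Record equal baseline and treatment windows, with vehicle controls. Rhod-2-loaded ducts can peak spontaneously at about threefold, so a flash after injection would not by itself implicate endothelin.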